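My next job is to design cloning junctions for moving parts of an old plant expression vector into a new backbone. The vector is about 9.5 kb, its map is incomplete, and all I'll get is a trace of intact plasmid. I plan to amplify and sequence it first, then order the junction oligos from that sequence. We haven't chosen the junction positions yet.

The junctions could fall anywhere, so I can't afford a hole in the map. Ordinary outward primers would drop the stretch between them and write their own sequence over both sites, and I might design oligos against the wrong bases.

I'll use PrimeSTAR GXL with an inward pair spanning about 130 bp of known, unique sequence. At this vector size, that gives a small band and a second band containing the full circle plus the overlap.

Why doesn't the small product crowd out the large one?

That is unknown. The enzyme's high processivity might explain the long product, and multimeric templates might contribute. What is known is that both products form, and the long one's geometry leaves no gap.

I'll compare inward and outward pairs on a dilution series first. Recovery of variants beneath the primers isn't established, so any junction landing there needs independent confirmation. Provided the inward pair gives the vector-sized band, I'll gel-purify it, sequence it, assemble de novo and design my oligos from the closed circle.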